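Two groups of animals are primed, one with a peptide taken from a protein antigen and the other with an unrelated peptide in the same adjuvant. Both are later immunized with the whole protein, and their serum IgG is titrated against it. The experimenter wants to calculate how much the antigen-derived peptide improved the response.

Let A be the mean log10 titer after priming with adjuvant alone. Each peptide adds its own effect, so the test mean is T = A + t and the control mean is C = A + c. Subtracting gives T − C = t − c.

An unrelated peptide can lower titers about threefold (c ≈ −0.5), even without homology or detectable immunogenicity after priming, though how often is unknown. A useless test peptide then looks three times better.

Two means cannot determine three unknowns, so run a concurrent adjuvant-only group. Estimate T − A and C − A, and claim enhancement only if T exceeds both A and C.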